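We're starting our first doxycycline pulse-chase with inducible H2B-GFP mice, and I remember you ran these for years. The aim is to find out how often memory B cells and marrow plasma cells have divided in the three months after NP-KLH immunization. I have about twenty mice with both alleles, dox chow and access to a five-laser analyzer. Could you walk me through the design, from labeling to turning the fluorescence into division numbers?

I'd feed dox chow (typically 625 mg/kg) from a week before immunization through week 4, then chase. Earlier withdrawal lets germinal center proliferation exhaust the label, so you'll be counting divisions after week 4.

Harvest five mice at week 5 as your post-washout baseline, four at week 9 and five at week 13. Keep three never-dox and three continuous-dox controls for leakiness and maximum labeling. Check blood GFP before immunizing.

Gate NP-binding IgD-negative CD38-positive GL7-negative memory cells and CD138-positive TACI-positive plasma cells, staining the latter intracellularly for NP. Collect millions of events and standardize settings with beads.

Divisions equal log2 of baseline over final background-subtracted GFP for each population, resolving roughly five to seven. Subtract division-independent loss, approximated from naive B cells. Plasma cell differentiation might remove extra label, inflating those counts. To check, culture GFP-bright B cells dox-free with LPS and a far-red division dye, looking for lower GFP in CD138-high cells within one division peak. Dim cells in vivo may also be late germinal center emigrants, which anti-CD40L at withdrawal limits.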